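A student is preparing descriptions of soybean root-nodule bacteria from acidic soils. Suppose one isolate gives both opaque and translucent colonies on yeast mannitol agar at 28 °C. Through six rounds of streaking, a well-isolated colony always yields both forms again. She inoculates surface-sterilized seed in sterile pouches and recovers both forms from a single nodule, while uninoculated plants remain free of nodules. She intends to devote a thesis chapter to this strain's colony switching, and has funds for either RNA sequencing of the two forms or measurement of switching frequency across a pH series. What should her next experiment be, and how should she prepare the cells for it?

What would make one colony yield two forms every time? Reversible switching would. So would two different bacteria that travel together. Do six rounds of streaking exclude the second reading? Only if each colony began as one cell. Soybean nodule bacteria often make abundant polysaccharide on yeast mannitol agar. Cells can stay stuck together in that slime, so a tidy colony can grow from a mixed clump at every round.

Does the plant test settle it? The clean controls argue against stray nodulating bacteria in the seed or pouches. They say nothing about the purity of the inoculum. One nodule can hold two rhizobial strains, or a nodulating strain and a passenger. Recovering both forms therefore fits either reading.

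Could the look simply reflect colony age or crowding? That seems less likely when both forms keep appearing under the same conditions. I am more struck that no colony ever breeds true. Fast switching could do that, but so could a persistent mixture.

Would either funded experiment be safe meanwhile? A pH series could turn different acid tolerances into an apparent change in switching rate. RNA sequencing might expose a mixture, but only after spending the money. I can't say that a mixture is more likely than switching, but it is plausible enough to threaten the chapter.

Her next experiment should be a purity test from single cells. She should wash a young liquid culture and vortex it in buffer with a little Tween, until microscopy shows separate cells. She should then plate high dilutions and incubate long enough for slow growers. Next she should replate each form the same way and compare them by a strain-level fingerprint such as BOX-PCR, since 16S can miss close relatives. If they breed true and differ, she has two organisms. If they match and still produce both forms, I would fund the pH series.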